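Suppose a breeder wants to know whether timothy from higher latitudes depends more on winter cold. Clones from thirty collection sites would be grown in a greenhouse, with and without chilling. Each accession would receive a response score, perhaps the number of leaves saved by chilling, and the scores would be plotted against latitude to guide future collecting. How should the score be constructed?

The customary score is unchilled minus chilled final leaf number, and in greenhouse timothy clones it is usually near zero even for accessions that need cold. Plotted against latitude, it could erase a real pattern.

Consider where that score comes from. A shoot stops initiating leaves when it starts making a head, so an earlier switch in a winter cereal means fewer leaves. In most timothy accessions the count fails to track heading, perhaps because growth goes into side tillers. The score must therefore come from heading itself.

A difference in heading can be assigned to cold only if later conditions are shared. Chill vegetative plants for 2, 10, 12 and 15 weeks at 6/4 °C in 8 h days, holding controls at 20/15 °C in 12 h days. Stagger the starts so that all begin about 100 days at 20/15 °C together, alongside known northern and southern references.

Heading also depends on day length. At 12 h, neither group flowers and there is no contrast. At 20 h, the contrast can vanish because long days can hide the cold requirement, as in the northern line BOR N. Use 16 h.

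A stem is not proof of a head, and unchilled northern plants often produce bare stems. Score main and side tillers as vegetative, elongating or generative. Record heading dates, with non-heading plants reported separately.

For each chilling duration, two quantities follow. The advance is mean control days to heading minus mean chilled days, counted from transfer, where both groups head. The gain is the chilled proportion heading minus the control proportion.

Because heading can differ completely between runs, repeat the trial. Retest accessions that never head at 20 h, keeping those results apart. Accessions are cold-requiring if only chilled plants head, facultative if cold advances or increases heading, and unresponsive if it repeatedly does neither. Plot these classes, the advance and the gain against latitude, labelled as responses at 16 h.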